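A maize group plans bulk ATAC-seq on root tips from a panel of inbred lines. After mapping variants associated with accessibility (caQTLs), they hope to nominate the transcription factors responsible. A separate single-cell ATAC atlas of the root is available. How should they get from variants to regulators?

Root reads come from several cell types, each with characteristic open regions and motif content. A region set's background rate of motif disruption must therefore come from its own unassociated SNPs. Comparing caQTLs against that background reveals motifs that pooling misses in fly eye-antennal discs, though maize may differ.

So test both across all peaks and within atlas-defined sets, correcting over all motifs and sets. Shuffle peaks, with their SNPs, among comparable sets about 100 times. Nominate the extra motif families as candidates only if the real sets add clearly more.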